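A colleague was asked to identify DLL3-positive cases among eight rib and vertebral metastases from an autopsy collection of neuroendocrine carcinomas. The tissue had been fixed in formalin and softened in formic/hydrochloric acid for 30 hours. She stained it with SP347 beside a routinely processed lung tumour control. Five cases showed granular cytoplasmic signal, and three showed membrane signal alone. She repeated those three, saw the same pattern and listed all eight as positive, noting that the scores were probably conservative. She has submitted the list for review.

Prolonged strong-acid decalcification can shift SP347 staining in both directions, weakening true expression and giving negative cells a membranous signal. Genuine DLL3 is typically granular and cytoplasmic. The scores therefore cannot be assumed conservative, and only five cases should be released as positive.

The other three should read "indeterminate, possible decalcification artefact", regardless of how many cells stain. Calling them negative would also be unjustified, since the acid may have erased real expression. Repeating the stain merely sampled the same altered tissue, and the lung control could not reveal the effect of a bath it never entered.

To revise the list, she should confirm the decalcifier and exposure time for each block, then enter cytoplasmic and membranous staining in separate columns. For the three held cases, she should search the autopsy material for undecalcified tumour, ideally a soft-tissue extension of the same lesion, and stain fresh sections. Tumour decalcified by a validated gentle process would also serve. Mixed cytoplasmic and membranous staining in undecalcified tissue can be accepted normally. If nothing suitable remains, the cases stay indeterminate.

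Before this process is used again, she should run replicates of known negative, low-expressing and higher-expressing material through the full 30 hours. Matched material should receive only 24 hours in neutral buffered formalin. The treated negative is the sample that will expose false staining.

Two readers should then calculate H-scores from 0 to 300, adding the percentage of weak cells, twice the percentage of moderate cells and three times the percentage of strong cells. They must also compare localisation, which the score ignores. The process passes only if negatives remain negative, low expression is still detectable, the pattern is unchanged and score differences are comparable to those between replicates and readers.

Support for this caution is limited to cell lines and this antibody. It warrants withholding the three calls, but does not show how many are false.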